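An old laboratory stock has properties that nobody chose, and the experiment gets the credit or blame for them. I met two examples in today's reading.

The protein production bacterium Bacillus subtilis WB800 has old cloning vector DNA in its chromosome, unlisted in its usual genotype. A PCR test for a newly introduced plasmid can be positive in cells that never received one.

The liver cancer line HepG2 has almost no RNA for the widespread enzyme NSD1. Silencing it probably accomplishes nothing, which could pass for redundancy. One stock has something extra and the other something missing, yet both are assumed ordinary.

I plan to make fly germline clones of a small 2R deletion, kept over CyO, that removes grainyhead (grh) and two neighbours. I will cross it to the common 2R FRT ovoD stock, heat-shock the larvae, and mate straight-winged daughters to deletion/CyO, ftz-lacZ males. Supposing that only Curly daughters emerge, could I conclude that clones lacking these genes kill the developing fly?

That would assume that my selection stock is normal opposite the deletion. Like HepG2, it could lack something, and I would be blaming clones for an inherited defect. Indeed, this ovoD chromosome is lethal over grh alleles, probably because the transgene sits in grh. I suspect the same over my deletion, so I could conclude nothing about clones.

My equivalent of testing untransformed bacteria is a cross without heat shock. A third of adults should be straight-winged. If they are missing, I'll put the deletion over ubi-GFP with a matching FRT, induce clones, use fathers without GFP, and hand-pick nonfluorescent embryos before fixation. I won't call stripeless embryos homozygotes, since ftz-lacZ may go undetected without maternal grh.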